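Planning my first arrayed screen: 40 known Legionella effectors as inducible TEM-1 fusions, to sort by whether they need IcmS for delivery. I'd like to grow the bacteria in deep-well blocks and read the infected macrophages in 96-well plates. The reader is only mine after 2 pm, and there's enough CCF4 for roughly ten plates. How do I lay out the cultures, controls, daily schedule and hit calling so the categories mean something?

Test each effector in wild type and icmS in duplicate on the same plate, plus one dotA well. Fourteen effectors fit per plate, leaving room for RalF (independent), SdeA (dependent), TEM-FabI, uninfected cells and blanks. Three independent runs take nine plates, leaving one for a pilot to find the harvest window and a nonsaturating MOI, starting around 20.

The day before, seed macrophages and start 1 mL cultures at three dilutions under breathable seals. Induce matched early-exponential cultures at 9 with 0.5 mM IPTG and harvest around 11:30, in late exponential phase. On entering stationary phase, icmS cells degrade the coupling protein DotL, making independent effectors look dependent. Infect at noon, load CCF4 with probenecid at 1 at room temperature, and read at 3. Save pellets for expression blots.

Score blank-corrected blue/green ratios only where wild type exceeds dotA by three standard deviations. After subtracting dotA, provisionally call icmS below 30% of wild type dependent, above 70% independent, and the rest intermediate, adjusting to your controls. If RalF drops despite equal expression, harvest earlier before calling hits.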